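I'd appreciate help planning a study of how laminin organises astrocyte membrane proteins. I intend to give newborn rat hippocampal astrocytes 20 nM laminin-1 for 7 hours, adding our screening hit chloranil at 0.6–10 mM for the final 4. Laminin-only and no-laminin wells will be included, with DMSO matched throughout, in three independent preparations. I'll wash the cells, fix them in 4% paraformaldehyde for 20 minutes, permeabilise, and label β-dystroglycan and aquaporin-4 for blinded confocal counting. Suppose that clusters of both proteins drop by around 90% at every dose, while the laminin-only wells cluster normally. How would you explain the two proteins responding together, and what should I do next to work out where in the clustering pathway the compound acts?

My first thought is that laminin binds dystroglycan, which connects to aquaporin-4 through dystrophin and syntrophin, so one upstream block could disperse both. But a dying cell would lose both too, so I need to size up the dose.

Chloranil is a strong oxidant and electrophile that attacks thiols. Even 0.6 mM in an assumed 0.5 mL well supplies 300 nmol. Roughly 100,000 astrocytes hold perhaps 1–3 nmol of glutathione, and serum, if present, adds at most a few tens of nanomoles of thiol. The lowest dose therefore exceeds the cells' defences about a hundredfold. Thiol reactions take seconds to minutes, against a four-hour exposure. Hydrolysis will remove some chloranil, but its first products are also quinones, and I can't count on it to close that gap. Reactive quinones commonly injure cells at tens of micromolar.

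I also notice the flat response. Chloranil dissolves poorly in water, so much of this range will precipitate and give similar dissolved concentrations. Identical losses across a seventeenfold range fit saturated damage and say nothing about specificity. The 20 nM laminin faces at least a 30,000-fold molar excess and could itself be modified. Matched DMSO doesn't control for any of this, and dead cells that remain attached will still fix and stain.

I would therefore attribute the joint loss most probably to gross chemical injury or death, and postpone pathway mapping. I'd first check whether the screening concentration was really micromolar, then titrate fresh compound from roughly 0.1 to 100 µM. At four hours I'd measure dye exclusion before fixation, ATP, cell number and an unrelated membrane protein, avoiding redox-based viability assays that quinones can distort. Only if clusters disappear in healthy cells would I test surface laminin binding, chloranil-pretreated and repurified laminin, β-dystroglycan cleavage by immunoblot, and recovery after washout to locate the affected step.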